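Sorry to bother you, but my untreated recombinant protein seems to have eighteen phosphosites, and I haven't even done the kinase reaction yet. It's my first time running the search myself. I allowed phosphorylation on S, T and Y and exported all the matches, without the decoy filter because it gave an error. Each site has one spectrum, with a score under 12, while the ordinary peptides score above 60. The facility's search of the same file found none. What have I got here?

You almost certainly have eighteen false matches, and your protein is fine. Allowing phosphorylation on S, T and Y gives the search many more ways to fit poor spectra, and without the decoy filter those guesses stay in the export. Single spectra scoring under 12, with none found by the facility, fit that exactly. It's a common first-search snag.

Rerun with a 1% false discovery rate, using your sequence plus the host proteome and common contaminants. The error may mean that decoys weren't generated, their prefix didn't match, or your database was too small. Ask the facility for their settings and database, and show them the error message.

Meanwhile, go ahead with the kinase reaction, using protein plus ATP as your control and processing both identically in triplicate. This checks for the sporadic background that some preparations have and others don't. Look for well-scoring sites with localisation probabilities above 0.75 that rise reproducibly above the controls.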